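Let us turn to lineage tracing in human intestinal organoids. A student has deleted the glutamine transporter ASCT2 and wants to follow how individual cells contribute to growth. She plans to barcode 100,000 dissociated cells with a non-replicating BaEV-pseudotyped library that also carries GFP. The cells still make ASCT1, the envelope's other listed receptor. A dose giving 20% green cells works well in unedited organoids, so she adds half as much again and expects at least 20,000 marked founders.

She may get only a few dozen. Her dose was calibrated on cells with ASCT2, and human ASCT1 by itself is roughly a thousandfold worse at letting this vector in, however well it supports cell fusion. That figure comes from cell lines, so organoids need their own check. She should titrate on the edited cells, alongside unedited and double-knockout controls, subtract background, and divide the founders she needs by the measured positive fraction to get her starting number. Better still, she can package the library with VSV-G and bypass these receptors.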